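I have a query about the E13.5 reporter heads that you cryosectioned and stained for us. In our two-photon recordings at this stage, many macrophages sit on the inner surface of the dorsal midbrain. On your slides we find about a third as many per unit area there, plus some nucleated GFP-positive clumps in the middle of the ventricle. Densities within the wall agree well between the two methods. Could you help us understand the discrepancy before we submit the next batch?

The likeliest explanation is that surface macrophages came off during our processing. They are only loosely attached to the ventricular lining, whereas cells in the wall are held in place. The matching wall densities argue against poor GFP detection, and the nucleated clumps are probably displaced cells that piled up on the glass. Rinsing, fixation, sucrose infiltration and transfer onto slides could all contribute, so intact heads and gentler washes may not be enough.

Two other things could contribute. Thin sections sample a surface differently from a face-on recording, so we should check that both counts cover the same region and that surface area was calculated as lining length times section thickness. Also, if your preparation involves opening the brain or lengthy imaging, macrophages may accumulate there, which you can check by comparing first and last frames.

The quickest test is for us to image spare sections straight after cutting, without washing, and again after staining. A fall in surface counts would implicate the washes, while low counts and clumps from the outset would point to an earlier step. Iba1 or F4/80 staining would confirm whether the clumps are macrophages rather than autofluorescent embryonic blood cells.

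Please hold the main batch and send two or three pilot heads first. Put them straight into 4% paraformaldehyde overnight at 4°C, without squeezing, opening or flushing the ventricles, and ideally include one you have imaged live. Instead of freezing them, we would embed in agarose and cut vibratome slices about 500 µm thick. The key step is to cover each slice with 2 to 3% low-melting agarose near 37°C before rinsing, so that the gel holds the exposed cells in place. We would let it set under a coverslip, remove the coverslip, stain within the gel for one to three days, and count confocal stacks away from the cut faces, where labeling is even.

This should bring surface density closer to your live values, but the method is not widely validated, so we would check it against your stage-matched recordings. If the deficit persists, clearing intact heads and imaging the unopened midbrain is a fallback, with the same check.

For the existing slides, the wall densities remain usable, but please treat the surface counts as underestimates. We would not add the clumps back in or apply a correction factor, because we cannot tell where those cells originally sat and the loss may be uneven.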